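Glance at a yeast blot and you might decide that DTT triggers less recycling of the endoplasmic reticulum than starvation does. It can trigger more. The blot requires a tag to be cut from the recycled material, and DTT probably hinders the cutting.

Likewise, a luciferase sensor of DNA damage signalling can fade at high peroxide doses while the signalling continues, possibly because oxidation upsets light production. Both treatments seem to reach into the measurement itself.

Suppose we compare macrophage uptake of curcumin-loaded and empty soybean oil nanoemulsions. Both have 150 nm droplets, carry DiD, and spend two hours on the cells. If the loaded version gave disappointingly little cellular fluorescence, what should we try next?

Here too, the agent under test has access to whatever makes the signal, and could weaken it directly. Curcumin corresponds to DTT or peroxide, and DiD emission to tag cutting or luminescence. Dimmer droplets would have us redesigning a carrier that enters cells perfectly well.

In perfluorocarbon/olive oil emulsions, curcumin dims DiD despite their widely separated spectra, yet essentially spares its homologue DiR. Nobody knows why, so for soybean oil this is only a suspicion.

Leave the cells aside, then. For each dye, prepare emulsions differing only in curcumin, and read twofold dilutions to 1:16 at fixed gain. Subtract blanks and divide loaded by empty. Repeat the uptake experiment with a dye whose ratio is 1 within batch variation, trying DiR first.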